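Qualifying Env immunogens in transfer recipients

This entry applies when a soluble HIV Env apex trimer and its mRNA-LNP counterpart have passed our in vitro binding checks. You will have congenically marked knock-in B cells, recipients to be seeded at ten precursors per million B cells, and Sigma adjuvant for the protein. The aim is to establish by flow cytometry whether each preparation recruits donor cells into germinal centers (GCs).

1. Confirm splenic precursor frequency in spare mice, because protein responses become weak and brief near one per million. Immunize 24 hours after transfer.
2. Combine 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant. Allow at least 25 minutes of mixing for a uniform dose.
3. **Inject the protein intraperitoneally and read the spleen.** Copying the mRNA route can make an active trimer look dead, because this formulation may barely prime from muscle.
4. Inject 10 μg of mRNA-LNP into the thighs in 100 μL total, within approved limits. Read the inguinal nodes, which drain the site.
5. Add intramuscular protein as an extra control for same-route comparisons or new formulations, since the effect may not generalize.
6. Measure donor percentages among GC B cells on days 8, 13, and 42 for early priming, regimen comparison, and persistence, respectively. Antigen and epitope-knockout probes establish specificity.
7. Check negatives against epitope-specific IgG and an intraperitoneal control at about 100 precursors per million, because host GCs do not demonstrate an intact apex.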